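When does a glow tell you where its source is? Cells with dyed mitochondria keep shedding dye after rinsing. Their neighbours absorb it and light up, appearing to have received mitochondria even when none has crossed.

Likewise, a bright RNA spot in a nucleus is often taken to mark its gene. Yet some transcripts gather far from both gene copies, possibly by drifting there. Each signal can turn up without the thing it represents.

That brings me to your plan.

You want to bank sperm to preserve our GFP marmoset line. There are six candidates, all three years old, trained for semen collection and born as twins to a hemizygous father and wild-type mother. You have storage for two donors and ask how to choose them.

Choosing by fluorescence would let a protein vouch for a gene, and products can end up far from their makers. Marmoset twins exchange blood stem cells before birth, so a sibling's immune cells might supply protein as the dyed cells supply dye, with sperm as recipients. That route is unproven, but you could bank a male who preserves nothing.

On thin evidence, a non-carrier with a transgenic littermate can show about a third positive sperm despite careful gating, with no detectable transgene in their DNA. Please culture skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood cells. Run transgene PCR on these and on sperm, with a host-gene control, and bank males positive in both.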